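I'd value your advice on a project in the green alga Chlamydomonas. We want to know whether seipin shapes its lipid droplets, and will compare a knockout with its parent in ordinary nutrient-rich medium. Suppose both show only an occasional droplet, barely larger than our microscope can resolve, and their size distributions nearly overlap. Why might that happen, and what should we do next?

Sparse, barely resolved droplets leave little room to see a defect in any organism, although seipin might also matter little here. Budding yeast storing only steryl esters can show a similarly mild phenotype at 30°C, which becomes pronounced at 37°C, probably partly because ester content rises. Don't assume warming will help an alga. Check your resolution and which lipid the droplets hold, then try increasing its supply directly, including steryl ester if that is your interest. Confirm that droplets become plentiful and measurable before comparing again. Until then, call the result inconclusive.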